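In molecular dynamics simulations of the isolated, calcium-free BK channel pore, restraining the inner-helix backbone makes a presumed closed structure conduct like an open one. Released, it loses most of its cavity water and carries about a tenth of the current, while the unrestrained open structure keeps conducting. Restraining the backbone to preserve the experimental state therefore misleads, because the restraints themselves decide the answer.

They stop the inner helices from moving slightly together and turning hydrophobic side chains inward. In the simulation, that movement partly dries the cavity and impedes ions.

For this pore, measure current without restraints, accepting a shift of about 0.2 nm RMSD from the deposited structure. Treat a known open structure identically.

1. Restrain the backbone for only the first 50 ns.
2. Run 200 ns without restraints or voltage.
3. Measure current and cavity water unrestrained. Ten replicas of at least 0.5 µs at 300 mV and 1 M potassium are a workable choice. Compare with the open control, since a barely conducting cavity still holds water.

Throughout, keep lipids out of the cavity with dummy atoms that weakly repel only lipid tail carbons. Lipids sometimes enter and dry an open pore or disrupt a closed one, although excluding them also hides any real role in gating.

The effect on current is established for the Aplysia BK pore domain with CHARMM36m. Variants with smaller or charged lining residues can stay wet after release.

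For other wide, hydrophobic cavities, check whether restraints matter. After restrained equilibration, run a few 200 ns replicas with and without restraints, alongside a released open control. If only the released test structure compacts and dries, intact and free of lipids, measure and report currents for both conformations. If the control also dries, look for lipid entry or collapse before interpreting either. If everything stays wet, measure current unrestrained and keep tracking water, since short runs or the force field can miss drying.

Drying does not prove that the real channel closes this way. The compaction could be an artefact of the force field or missing sensor domains.

Keep restraints for early equilibration, for holding a chosen pore width, or for asking whether the deposited coordinates themselves conduct. When asking which functional state such a structure represents, release them, and never call it open from restrained runs alone.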